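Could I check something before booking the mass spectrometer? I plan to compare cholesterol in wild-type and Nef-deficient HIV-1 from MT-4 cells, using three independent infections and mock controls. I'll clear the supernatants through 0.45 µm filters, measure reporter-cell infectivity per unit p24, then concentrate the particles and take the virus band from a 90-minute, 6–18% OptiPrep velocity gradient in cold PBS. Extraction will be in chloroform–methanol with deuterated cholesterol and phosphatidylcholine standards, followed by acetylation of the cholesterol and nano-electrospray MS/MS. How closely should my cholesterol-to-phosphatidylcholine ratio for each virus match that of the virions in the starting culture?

The detail I notice is the velocity gradient, because MT-4 cells also shed cholesterol-rich vesicles that pass a 0.45 µm filter and have much the same density as HIV-1. Nef can alter that shedding, so vesicles could matter if you simply pelleted the particles or banded them to equilibrium. But a short 6–18% OptiPrep run separates by sedimentation rate, leaving most small vesicles above the virus, and the matching mock fractions will show the background. They would have to supply a sizeable share of the band's lipid, at a different composition, to shift your ratio much, and that is unlikely here.

Cold PBS and iodixanol don't strip cholesterol from membranes. Losing particles removes both lipids together, and the deuterated standards correct for extraction, acetylation and ionisation efficiency.

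So each ratio should closely match that of the starting virions, within ordinary analytical error, roughly 10–15%. Your three infections will show the biological spread against which to judge any Nef effect. I'd book the instrument.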